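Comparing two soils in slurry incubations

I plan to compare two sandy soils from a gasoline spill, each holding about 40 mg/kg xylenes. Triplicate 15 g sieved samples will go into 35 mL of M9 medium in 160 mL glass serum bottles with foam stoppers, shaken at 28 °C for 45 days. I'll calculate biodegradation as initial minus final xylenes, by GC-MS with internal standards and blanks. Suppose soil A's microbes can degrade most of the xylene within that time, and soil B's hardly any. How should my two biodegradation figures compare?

The foam stoppers will let xylenes escape. At equilibrium, roughly half the xylene not sorbed to soil sits in your 125 mL headspace, and sandy soil retains little. Shaking at 28 °C should vent most of it within days to a couple of weeks. Both soils will therefore show similar apparent biodegradation, probably near 100%, even though B's microbes do almost nothing. Internal standards and blanks cannot correct for this loss.

Use PTFE-lined, crimped septa, and subtract the losses in matching sterilized controls for each soil. The headspace holds roughly 35 mg of oxygen, against about 2 mg needed for the xylenes. With sealed bottles, A should clearly exceed B.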